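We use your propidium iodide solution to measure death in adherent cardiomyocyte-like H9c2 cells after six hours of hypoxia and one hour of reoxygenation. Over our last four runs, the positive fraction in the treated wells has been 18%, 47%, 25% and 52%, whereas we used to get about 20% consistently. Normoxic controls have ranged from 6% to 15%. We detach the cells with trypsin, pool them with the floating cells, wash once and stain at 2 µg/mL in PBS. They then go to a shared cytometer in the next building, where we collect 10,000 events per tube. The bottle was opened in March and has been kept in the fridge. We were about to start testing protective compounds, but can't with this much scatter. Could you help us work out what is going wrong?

My best bet is that cells are dying during harvest and the wait for the cytometer. Your controls vary too, and reoxygenated cells are especially fragile. PI is normally stable refrigerated in the dark.

1. Standardise handling first. Use the shortest effective trypsinisation, neutralise with serum, pipette gently and spin at 200 to 300 g for five minutes. Carry cells on ice in PBS with 2% FBS, add PI five minutes before each tube, and read within 30 to 45 minutes of harvest.
2. The cultures may have drifted. Thaw an early passage, test for mycoplasma and fix the seeding density, keeping stocks below 80% confluence.
3. Hypoxia may vary, although that wouldn't explain the controls. Check chamber oxygen and use a fixed volume of pre-equilibrated medium.

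To separate these, stain spare normoxic and treated wells directly with PI and Hoechst, and image without washing. Harvest matched wells and read them on arrival and an hour later. Low death by imaging but high death by flow implicates harvesting or transport, while a rise between readings implicates waiting. Include a mixture of live and heat-killed cells to check the dye and gates.

If imaging also varies between runs, work on the cultures and hypoxia. If only flow varies, screen your compounds by imaging or LDH release.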